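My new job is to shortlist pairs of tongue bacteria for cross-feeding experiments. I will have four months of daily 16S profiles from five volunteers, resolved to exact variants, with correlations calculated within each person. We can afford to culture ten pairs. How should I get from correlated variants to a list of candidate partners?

Differences between volunteers are the obvious source of false correlations, but working within each person removes them. What bothers me is that one observation would have to tell me both whether there are two things and whether they are associated. Close partners can look like a single object, and a single kind of object with variable composition can look like partners.

If I discarded the steadiest pairs as copies within a genome, I might discard the very organisms that depend on each other most. If I kept the wandering pairs, I might try to co-culture a bacterium with itself, since shifting strain mixtures can probably make true copies drift.

So neither a steady ratio nor an autocorrelated one settles whether variants share a cell. I will nominate pairs that correlate in both counts and proportions, classify them against a curated oral reference, and BLAST both sequences against whole genomes of both taxa and close relatives. Tight pairs with exact matches at separate loci in one genome come off the list. Pairs matching different taxa, and each other's genomes poorly, stay on however flat their ratio. Close variants that no genome unites go on a reserve list, marked unresolved.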